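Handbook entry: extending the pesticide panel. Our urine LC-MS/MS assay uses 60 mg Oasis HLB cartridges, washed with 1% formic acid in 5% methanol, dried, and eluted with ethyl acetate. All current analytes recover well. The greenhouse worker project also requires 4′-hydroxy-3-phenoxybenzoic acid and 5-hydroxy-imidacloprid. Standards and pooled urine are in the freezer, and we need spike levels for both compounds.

1. Budget for roughly 10% recovery of the phenolic acid until it is measured. Under these conditions, HLB can lose most of it while established analytes look perfect.
2. Run the entire panel on both HLB and Bond Elut Plexa. Plexa can recover this acid fully yet lose most of a polar neutral such as 5-hydroxy-imidacloprid. These expectations rest on limited evidence, so your measurements decide.
3. For each sorbent, prepare blanks, three pool aliquots spiked before extraction and three spiked afterwards. Recovery is 100 × before area / after area, which cancels ion suppression.
4. Analyze the load effluent, the wash and a second elution with methanol. Analyte in the first two means weak retention, while analyte in the last means incomplete elution.
5. Correct large losses by changing sorbent or eluent, since bigger spikes cannot help workers' samples. If neither suits everything, favor the analyte needing most sensitivity and give the other its own labeled standard.
6. Set spikes last, using recovery multiplied by matrix factor (after area / solvent standard area), because urine can suppress even a fully recovered compound.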